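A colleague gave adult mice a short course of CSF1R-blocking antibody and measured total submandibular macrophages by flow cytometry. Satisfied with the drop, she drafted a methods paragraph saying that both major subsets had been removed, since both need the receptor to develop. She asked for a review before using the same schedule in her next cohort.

The claim needs separate counts. Total macrophages mostly reflect the abundant CD11c+CD206− cells, and needing CSF1R during development does not establish that adult cells need it over a few days. The rarer CD206+ cells are relatively spared in some labs and markedly depleted in others, for untested reasons. She should run her schedule in a few antibody and isotype mice, count each subset per gland, and check sections stained for IBA1 and CD163. Until then, she should budget for heavy loss of both and claim neither uniform nor selective depletion.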